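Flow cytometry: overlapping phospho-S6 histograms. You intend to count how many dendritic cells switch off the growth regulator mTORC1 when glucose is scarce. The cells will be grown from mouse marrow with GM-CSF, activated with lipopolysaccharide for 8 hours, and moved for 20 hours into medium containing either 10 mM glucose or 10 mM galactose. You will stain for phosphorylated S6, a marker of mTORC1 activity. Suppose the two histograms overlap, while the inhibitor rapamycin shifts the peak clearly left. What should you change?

Change the medium. In these activated dendritic cells, mTORC1 stays active in galactose and the energy sensor AMPK stays off, so overlapping peaks are expected. Lowering glucose alone activates AMPK and shuts mTORC1 down.

Prepare glucose-free RPMI with 10% dialysed serum, and add glucose in steps from 10 mM to zero, with no replacement sugar. Keep your timing, gate on live cells, and use 20 nM rapamycin to place the gate for inactive mTORC1. Reserve galactose for slowing glycolysis with mTORC1 running, and count your responding cells across the glucose series.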